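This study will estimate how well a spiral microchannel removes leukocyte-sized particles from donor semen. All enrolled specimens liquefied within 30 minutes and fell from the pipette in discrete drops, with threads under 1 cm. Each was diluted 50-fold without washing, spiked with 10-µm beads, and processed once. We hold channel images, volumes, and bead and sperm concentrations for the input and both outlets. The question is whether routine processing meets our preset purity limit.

We will treat the single pass as a valid measure of separation. That reading would be unsafe for unwashed specimens with threads over 2 cm, in which large beads can move to the sperm outlet despite dilution and early passes mainly condition the fluid. Every specimen here falls well within the low-viscosity grade, so no conditioning runs are scheduled.

For each specimen, we will convert concentrations to totals by multiplying by the corresponding volume. Carryover will be outer-outlet beads divided by input beads. Recovery will be outer-outlet sperm divided by input sperm. We will report both, since recovery alone does not measure purity, and summarize each by its median and range across donors.

As routine quality control, we will compare summed outlet totals with the input and check the bead position in the images. A specimen will pass if its carryover is below the preset limit. Conclusions will cover only low-viscosity semen on this chip, and claims about actual leukocytes will await confirmation with cells.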